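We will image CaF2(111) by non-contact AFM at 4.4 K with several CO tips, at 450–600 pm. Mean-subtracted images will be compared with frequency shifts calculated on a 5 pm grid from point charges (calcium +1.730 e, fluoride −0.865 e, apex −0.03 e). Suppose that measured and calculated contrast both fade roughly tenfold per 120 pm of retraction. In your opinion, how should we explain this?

The fading is what the electrostatic field of a periodic ionic surface should do, and its rate is set by the lattice spacing.

Above the surface, the potential obeys Laplace's equation, so each lateral Fourier component with wavevector G decays as exp(−Gz). CaF2(111) has a hexagonal surface lattice with a spacing of about 386 pm. Its smallest wavevector is 4π/(√3 × 386 pm), or about 18.8 per nanometre. This gives a decay length of 53 pm, equivalent to a tenfold loss every 122 pm, in close agreement with the stated figure. Although each ion has a long-range Coulomb field, the contributions of the array cancel increasingly well with height.

The next Fourier component falls tenfold in about 71 pm and contributes little at these distances, so the pattern should keep nearly the same shape while weakening roughly 17-fold between 450 and 600 pm. Subtracting the mean removes the laterally uniform background, including most of the van der Waals attraction. Converting force to frequency shift at a fixed oscillation amplitude changes the prefactor but preserves the exponent.

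The agreement is therefore consistent with electrostatic imaging, with no need to invoke Pauli repulsion or CO bending in this range. The assigned charges set the size of the contrast and do not affect its decay rate, so their values are tested by comparing absolute amplitudes and image patterns. The tenfold fall per 120 pm reflects the periodicity of the crystal and should be the same for every CO tip.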